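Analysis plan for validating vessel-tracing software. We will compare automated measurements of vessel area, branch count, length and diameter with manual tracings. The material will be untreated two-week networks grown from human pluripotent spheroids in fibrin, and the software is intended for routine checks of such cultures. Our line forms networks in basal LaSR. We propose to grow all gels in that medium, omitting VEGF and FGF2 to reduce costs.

The usual economy is to omit factors that controls do not need, and its flaw is that controls cannot predict compound responses. A human line can make similar fibrin networks with or without VEGF and FGF2, while DAPT prevents its vessels in the first case and merely thins and shortens them in the second. Compound screens therefore warrant both media.

This study applies no test compound. Its comparison is between two ways of measuring the same image, and our line supplies suitable images in basal medium. The flaw does not affect it.

We will sample fields from several gels and independent differentiations, covering sparse and dense regions. Images used to tune the software will come from different gels than those used to evaluate it. Two annotators will trace the evaluation images without seeing the automated output. For each measurement, we will report the mean difference between software and manual values and the limits of agreement, accounting for fields that share a gel. Tolerances will be fixed beforehand.

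All gels will be grown in basal LaSR, and we will adopt the software if it meets those tolerances.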